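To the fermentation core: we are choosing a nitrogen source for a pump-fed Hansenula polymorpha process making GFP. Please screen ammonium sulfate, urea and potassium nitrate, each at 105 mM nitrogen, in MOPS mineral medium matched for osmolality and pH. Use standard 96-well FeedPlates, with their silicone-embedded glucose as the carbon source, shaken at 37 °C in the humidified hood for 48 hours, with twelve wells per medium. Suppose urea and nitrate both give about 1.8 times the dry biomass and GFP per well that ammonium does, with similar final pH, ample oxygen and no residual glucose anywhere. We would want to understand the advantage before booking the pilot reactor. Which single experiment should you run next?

Biomass and GFP both rise 1.8-fold, so GFP per gram is unchanged and the thing to explain is extra cell mass. With no glucose left over, these cultures look carbon limited. Biomass per well then reflects the glucose delivered multiplied by the yield on it, and an exhausted well looks the same however much was delivered.

A true yield advantage that large seems odd. Urea is assimilated through ammonium and contributes essentially no usable carbon. Nitrate also ends up as ammonium, at a considerable cost in reducing power, so I would expect it to yield less, yet it matches urea.

Acidification by ammonium uptake would be my usual suspect, but the buffer and similar final pH argue against it. Oxygen was ample, and nitrogen was equal and generous. Ammonium toxicity or overflow metabolism could waste carbon, but losing nearly half the yield seems unlikely in a slowly fed yeast at this concentration.

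That leaves delivery, which nobody has measured. A FeedPlate releases glucose as water enters the silicone and dissolves the embedded crystals, so the medium is part of the feeding mechanism. Matching osmolality removes one influence, but does not ensure that different solutes, including ammonia that can permeate silicone, leave release unchanged. If the ammonium medium draws out only about 55% as much glucose, every observation follows. Such an advantage would vanish once a pump sets the feed.

I would next run a cell-free glucose release time course in the three exact media, using replicate wells from the same plate lot with the same fill, shaking, humidity and temperature for 48 hours. Glucose standards should be made in each medium so that assay interference cannot imitate a release difference. A release ratio near 1.8 would account for the advantage, whereas equal release would point toward a real yield difference. I think unequal feeding is more likely than not, although I am unsure of the chemistry, and I am confident this is the experiment to run before booking the pilot.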